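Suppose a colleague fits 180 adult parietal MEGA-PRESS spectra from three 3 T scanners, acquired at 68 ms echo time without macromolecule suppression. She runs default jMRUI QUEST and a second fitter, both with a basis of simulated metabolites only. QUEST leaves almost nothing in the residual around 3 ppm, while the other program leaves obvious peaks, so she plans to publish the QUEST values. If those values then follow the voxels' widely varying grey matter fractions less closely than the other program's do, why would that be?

Her choice assumes that a clean residual means correctly assigned signal. With this acquisition and basis, default QUEST can broaden the GABA peak until it spreads over a neighbouring feature at 3.2 ppm. The residual looks clean because the peak has absorbed that signal. Such fits can track grey matter fraction, a proxy for accuracy, worse than fits that leave obvious peaks behind.

Why the tracking suffers is only partly understood. Her basis has nothing for the co-edited macromolecules at 3.0 ppm, which probably contributes. The 3.2 ppm feature, whose origin is uncertain, may contaminate the estimate, or the loosely constrained fit may simply be unstable.

She should revise the analysis as follows.

1. Add a Gaussian at 3.0 ppm to the basis, with a full width at half maximum of 14 Hz, scaled to two protons. Refit and report its sum with GABA as GABA+. This is the main repair, and it brings QUEST's tracking into line with that of other fitters. She should not count on a gain in the second program.
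2. Overlay the components, baseline and residual on each scanner's mean spectrum from 2.8 to 3.4 ppm, because broadening can persist.
3. If the peak still covers 3.2 ppm, refit about 20 spectra with a capped linewidth. If the baseline rises into the peak, try a stiffer one. See whether subjects change rank or scanners shift unequally.
4. Recheck grey matter tracking with water-referenced values and no tissue correction. Scale each site and method to the global median, then compute a rank correlation excluding bivariate outliers. This is supporting evidence only, since it can miss baseline distortion.

If the trial refits merely rescale the values, her within-scanner comparisons stand. If ranks change or shifts are unequal, she should refit everything with a model whose peak avoids 3.2 ppm and whose baseline stays out of the peak, and report both results.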